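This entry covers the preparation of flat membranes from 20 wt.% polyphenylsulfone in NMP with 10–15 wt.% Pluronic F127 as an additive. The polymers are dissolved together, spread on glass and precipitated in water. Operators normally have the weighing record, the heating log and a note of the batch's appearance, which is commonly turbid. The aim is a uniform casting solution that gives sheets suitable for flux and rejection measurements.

1. Stir vigorously at 120 °C for about 5 hours, then degas closed at 60 °C for about 12 hours. All heating comes first because it would undo the cold treatment.
2. Cool to ambient and gently recombine any layers. Do not attempt a warm clearing hold, because heat favors separation and these compositions have two phases from 20 °C to about 200 °C.
3. Place the sealed flask at about −16 °C. This is the essential step, because the components mix better in the cold. Gelling is acceptable. The necessary duration is not established, so start with overnight.
4. Stand it at 20–25 °C for a few hours without applying heat. Leave it sealed to exclude condensation.
5. Confirm that it is transparent and flows without lumps or layers. If it is hazy, chill it for longer before changing the recipe, as the hold may have been too short.
6. Cast promptly with room-temperature tools. The liquid is metastable and remains clear only because demixing is slow to resume.
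7. Follow turbidity in a retained portion, since shelf life is unknown.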